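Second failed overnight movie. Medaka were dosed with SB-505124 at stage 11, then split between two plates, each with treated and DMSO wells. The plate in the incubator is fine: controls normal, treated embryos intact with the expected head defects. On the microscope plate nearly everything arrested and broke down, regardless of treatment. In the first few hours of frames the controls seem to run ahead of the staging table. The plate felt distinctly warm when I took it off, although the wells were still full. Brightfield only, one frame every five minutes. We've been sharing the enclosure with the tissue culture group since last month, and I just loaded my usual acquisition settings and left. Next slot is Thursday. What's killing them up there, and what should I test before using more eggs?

They are almost certainly overheating, most likely because the tissue culture group leaves the enclosure at 37 °C. The heater usually has its own controller, so loading your acquisition settings wouldn't reset it. That fits the warm plate, the fast early development and the deaths regardless of treatment, while the incubator plate clears the eggs and the dosing.

Today, look at the controller and ask them what they leave running, including any stage insert, heated lid or objective heater. Check the CO2 too, since 5% would acidify weakly buffered embryo medium and add to the damage. If all that is off, the next suspect is the lamp staying on between frames, or equipment warming the closed box. Watch a couple of cycles to confirm that the light goes off.

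Before Thursday, run a dummy plate with your usual volume, lid and acquisition settings, with a logging thermometer probe in one well. Measure it as the other group leaves it, then at your incubator's temperature, usually 26 to 28 °C. Overnight is best, but a few hours between bookings will do if the reading levels off. You want the liquid within about a degree of target, whatever the display says. If it warms only during acquisition, lower the lamp and fix the shuttering. If it stays warm with the heaters off, open a panel, as most enclosures cannot cool.

On Thursday, have the heat turned down two to three hours ahead with the doors open, because the stage cools slowly and focus drifts as it does. Keep the probe in a spare well, run the incubator plate again, and compare stages after two or three hours before leaving. Should they still die at a verified temperature with the gas off, put a foil-wrapped dish of a few untreated eggs beside the imaged plate to separate illumination from the enclosure itself.

A changeover card on the door listing each group's temperature and gas settings should stop it happening again.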